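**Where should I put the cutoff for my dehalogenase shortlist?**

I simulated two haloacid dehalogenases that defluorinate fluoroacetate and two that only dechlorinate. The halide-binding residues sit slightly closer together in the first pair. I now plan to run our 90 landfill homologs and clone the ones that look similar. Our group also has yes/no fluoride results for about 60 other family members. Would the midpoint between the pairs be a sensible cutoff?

**Best answer**

I would not use any distance cutoff. Four controls can separate by chance, and across this family the pocket dimensions of active and inactive enzymes overlap. You could throw away good candidates. Picking a branch of the tree will not rescue you, because the two types are intermixed. Part of the specificity lies outside the active site, including in the C-terminus, so your 60 labeled sequences are the better resource.

1. Build a structure-aware alignment of those and your candidates, without trimming the termini.
2. Remove invariant columns and one-hot encode the remainder.
3. Fit a random forest with 1,000 trees, tuning it by cross-validation.
4. Hold out entire sequence clusters, since near-duplicates flatter accuracy, and compare with a nearest-homolog prediction. If both do poorly, choose for diversity.
5. Otherwise, clone mostly varied candidates with probabilities above roughly 0.8, plus a few below that.

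There is little prospective evidence for these scores, so treat 0.8 as provisional. Assay your picks, confirm hits with purified protein and ion chromatography, and retrain.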